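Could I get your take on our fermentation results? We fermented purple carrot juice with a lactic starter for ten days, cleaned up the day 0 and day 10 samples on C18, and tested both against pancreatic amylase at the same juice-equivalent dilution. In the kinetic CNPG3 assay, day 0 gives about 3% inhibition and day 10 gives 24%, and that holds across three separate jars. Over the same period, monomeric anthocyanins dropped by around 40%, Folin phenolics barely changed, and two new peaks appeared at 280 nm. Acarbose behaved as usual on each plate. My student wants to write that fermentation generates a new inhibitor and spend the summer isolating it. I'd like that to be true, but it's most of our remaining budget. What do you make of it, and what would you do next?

The change is reproducible, but I'd spend two weeks on checks before funding isolation. Purple carrot preparations can inflate the 405 nm rate enough to hide inhibition this size, despite C18 cleanup and enzyme-free blanks. Day 0 may therefore already inhibit, with fermentation just removing the interference. That may not hold for your juice, so test it. Fermentation could also have released or converted known phenolics, such as the hydroxycinnamic acids on the pigments. Folin would barely register that, and the new peaks may be unrelated to the activity.

- First, compare both days without optics, ideally by single-injection calorimetry with the same substrate and dilution. Equal inhibition would undercut a new inhibitor.
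- Exclude acid carryover, which acarbose wouldn't reveal. Measure pH in the complete wells, and take day 0 juice spiked to day 10 lactate and pH through the C18 cleanup. If it inhibits, wash more thoroughly and strengthen the buffer.
- Run a dilution series, compare chloronitrophenol standard curves with and without each extract, and confirm inhibition on starch, measuring maltose by chromatography with sample blanks.
- Incubate sterile, acidified juice for ten days to see whether ageing alone does it.
- If the gap survives, split day 10 extract into five or six fractions, and test them singly and recombined at equal juice equivalents. Get LC-MS and UV spectra of the new peaks, and buy standards of any matches.

I'd fund isolation if the increase survives the controls and follows one fraction that known compounds can't explain. If it spreads across fractions, profiling the phenolic changes makes a cheaper summer project. Freeze aliquots now.

Meanwhile, your student can write that apparent inhibition by the C18 extract in the CNPG3 assay rose from 3% to 24% during fermentation.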